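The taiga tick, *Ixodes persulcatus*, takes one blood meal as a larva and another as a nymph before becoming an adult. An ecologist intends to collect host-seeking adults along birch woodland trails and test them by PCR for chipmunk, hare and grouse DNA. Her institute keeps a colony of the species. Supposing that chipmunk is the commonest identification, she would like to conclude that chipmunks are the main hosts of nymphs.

**1. What does her conclusion assume?**

It assumes that adults reveal only their latest meal. In the related *Ixodes ricinus*, reared in the laboratory on membranes, some adults carry detectable larval-host DNA. If taiga ticks do too, her chipmunks could have fed larvae. Laboratories get differing results, so she must check her own species and assay.

**2. How should she check?**

She should give colony ticks one known blood as larvae and another as nymphs, then test adults, including newly molted ones. Controls never receive the first blood. Finding the first host more often than in controls forbids stage assignment. Finding it equally in both calls for correcting contamination or specificity and retesting. Detecting few meals is inconclusive. Finding the second host in many adults and the first in none supports nymphal assignment under the conditions tested.

**3. What should she report without that support?**

She can first try collecting nymphs directly from animals as independent evidence. She should record each chipmunk detection in an adult as a meal taken at an undetermined immature stage.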